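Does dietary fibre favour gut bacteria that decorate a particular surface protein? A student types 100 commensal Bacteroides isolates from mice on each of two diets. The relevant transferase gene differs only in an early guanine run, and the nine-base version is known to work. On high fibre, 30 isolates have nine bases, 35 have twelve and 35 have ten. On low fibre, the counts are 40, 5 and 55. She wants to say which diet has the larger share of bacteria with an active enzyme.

Such runs lengthen and shorten through replication slippage, and because they are translated, every change also alters the protein.

**Question 1. How should each length be scored?**

Nine is ON and ten, an early frameshift, is OFF. Twelve is "in frame, function unresolved", because even one additional glycine can abolish activity. The evidence covers only one enzyme, so twelve cannot be presumed inactive either.

**Question 2. Can she rank the diets yet?**

She cannot. Each predicted share runs from ON/total to (ON + unresolved)/total, giving 30% to 65% on high fibre and 40% to 45% on low fibre. Counting intact frames puts high fibre ahead, but the order reverses if the twelve-base enzyme is inactive.

**Question 3. What would settle the comparison?**

She should test several independent twelve-base isolates by mass spectrometry, with nine-base and ten-base controls, confirming run length and the presence of the surface protein in each culture. Consistent modification makes twelve ON, and consistent absence makes it OFF. If isolates disagree, she should examine other pathway genes before comparing diets.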